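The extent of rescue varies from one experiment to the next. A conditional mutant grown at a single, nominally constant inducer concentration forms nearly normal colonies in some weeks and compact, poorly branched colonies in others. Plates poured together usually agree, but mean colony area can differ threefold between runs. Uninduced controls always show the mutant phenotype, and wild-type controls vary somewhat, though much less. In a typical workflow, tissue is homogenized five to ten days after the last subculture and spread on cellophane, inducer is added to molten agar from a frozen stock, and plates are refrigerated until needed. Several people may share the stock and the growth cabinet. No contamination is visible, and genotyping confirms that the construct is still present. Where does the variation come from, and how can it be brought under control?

My best bet is the state of the starting tissue, with inducer dose a close second. Agreement within batches points to something shared by each run, and variation in the wild type shows that the inducer cannot be the whole story. If your dose sits on the steep part of the response curve, small differences will be amplified in the mutant. With estradiol-inducible XVE in moss, that part can lie below 1 nM, where a twofold change can separate compact colonies from nearly normal ones.

- Tissue harvested at five and ten days differs in cell composition and regenerates differently. Use a fixed age, such as seven days, for at least two passages, and standardize blending time and inoculum density.
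- The effective dose drifts with hot agar, repeated thawing and plate storage. Make single-use aliquots, add them to agar cooled to about 50 °C, and mix well. Pour a fixed volume, keep plates dark and use them within a couple of days.
- Light, temperature and drying vary in a shared cabinet. Use one shelf, rotate unstacked plates, seal them identically and leave a temperature logger beside them.

To separate these quickly, spread five-day and ten-day tissue on both stored plates and fresh plates made with new stock, all on the same day. Use three plates per combination, with wild-type and solvent-only controls. If rescue follows tissue age or plate batch, you have your cause. If all combinations agree but weeks still differ, look at the cabinet and at differences between operators.

Then run a dose series in roughly twofold steps around your current dose. For XVE, include 1 µM before declaring a plateau, since some lines need that much. If you want full rescue, work at a few times the lowest dose that gives it, provided the wild type tolerates it and overexpression does not impair the rescued line. If you need partial rescue, include a short series in every run. Either way, score at a fixed age, normalize to that run's wild type and treat runs as your replicates.

Should the variation persist, measure transgene expression in good and poor runs, though qPCR may miss differences at very low induction. A progressive decline despite fresh inducer suggests silencing, so return to an early stored culture or an independent line.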